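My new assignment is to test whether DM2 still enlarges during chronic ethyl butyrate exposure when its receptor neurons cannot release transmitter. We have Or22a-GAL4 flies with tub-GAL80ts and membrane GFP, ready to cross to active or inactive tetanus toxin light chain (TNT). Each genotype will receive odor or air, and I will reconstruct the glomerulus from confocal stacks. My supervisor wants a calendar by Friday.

The routine choice would be to put new adults at 30°C for ten days, but that risks making DM2 volume a measure of injury. TNT can damage axons, especially when flies are young and expression is high. Lost axon volume could cancel real growth, and I would wrongly conclude that growth requires release. Inactive TNT would not warn me, because it neither silences nor injures.

So my calendar will keep the dose low. I will rear at 17°C and leave the adults there until day 8, when they are less vulnerable but still capable of odor-induced growth. Days 8 to 12 will be at 27.5°C, with odor or air, followed by dissection. Both genotypes get this schedule, and I will divide each volume by its own genotype's air median.

These settings come from one neuron class and may not eliminate damage. I will therefore pilot nearby conditions, score coded images for beaded, broken or missing axons, and image projection neuron responses. The gentlest condition that blocks transmission goes on Friday's calendar.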